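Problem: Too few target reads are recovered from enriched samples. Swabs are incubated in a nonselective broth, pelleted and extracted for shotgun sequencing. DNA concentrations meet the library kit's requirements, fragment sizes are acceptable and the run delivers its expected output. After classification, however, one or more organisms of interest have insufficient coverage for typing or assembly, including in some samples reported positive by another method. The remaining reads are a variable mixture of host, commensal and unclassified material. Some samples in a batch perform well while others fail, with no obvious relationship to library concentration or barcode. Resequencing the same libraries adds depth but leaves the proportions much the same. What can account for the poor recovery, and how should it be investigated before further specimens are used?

The likeliest cause is commensal overgrowth in the nonselective broth, which gives plentiful DNA but little target. Harvesting too early can look the same, since some targets keep increasing after total growth levels off. Low starting load or nonviable targets, excess host DNA, poor lysis and classification gaps come next.

First map existing reads to host and target references, and run target qPCR on retained extracts. Target reads recovered by mapping indicate a database problem. Otherwise, commensal dominance suggests selective enrichment or an earlier or later harvest, while host dominance calls for host depletion.

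Then enrich leftover known-positive material, or spike pooled negatives, and sample at 0 and 4 hours, every two hours from 8 to 16, and at 24, measuring each target, total bacterial and host DNA. Harvest when the target fractions are jointly highest, regardless of turbidity. Spike a pellet too, adding bead beating if recovery is poor.

Screen future extracts by qPCR before library preparation. If enrichment never helps, use selective plate sweeps or probe capture.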